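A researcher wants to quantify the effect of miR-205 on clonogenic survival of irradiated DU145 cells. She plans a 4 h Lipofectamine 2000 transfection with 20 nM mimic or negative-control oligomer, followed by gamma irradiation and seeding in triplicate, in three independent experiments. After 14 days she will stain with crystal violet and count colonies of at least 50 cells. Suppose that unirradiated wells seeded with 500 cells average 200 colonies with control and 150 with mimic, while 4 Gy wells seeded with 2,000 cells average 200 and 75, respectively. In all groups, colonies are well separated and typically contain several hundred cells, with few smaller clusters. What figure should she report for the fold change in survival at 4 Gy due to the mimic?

She should report a fold change of 0.5, meaning that the mimic halves the surviving fraction at 4 Gy, from 0.25 to 0.125.

Each irradiated group must be normalised to its own unirradiated plating efficiency. For the control, plating efficiency is 200/500, or 0.40. At 4 Gy, 200/2,000 cells form colonies, or 0.10, so the surviving fraction is 0.10/0.40 = 0.25. For the mimic, plating efficiency is 150/500, or 0.30. At 4 Gy, 75/2,000 cells form colonies, or 0.0375, so the surviving fraction is 0.0375/0.30 = 0.125. The ratio is 0.125/0.25 = 0.5.

Comparing the irradiated counts directly would give 75/200 = 0.375. That overstates the effect on radiation survival because it includes the mimic's 25% reduction in colony formation without radiation, which she should report separately.

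A mimic that slowed growth could appear to reduce survival by leaving viable colonies below the 50-cell threshold on day 14. That would produce many undersized clusters, whereas here there are few, and colonies in every group typically exceed the threshold several times over. They are also well separated, so merging is not distorting the counts.

She should calculate the ratio within each of the three independent experiments, averaging the triplicate wells first, and present the twofold reduction with the variation among those experiments.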